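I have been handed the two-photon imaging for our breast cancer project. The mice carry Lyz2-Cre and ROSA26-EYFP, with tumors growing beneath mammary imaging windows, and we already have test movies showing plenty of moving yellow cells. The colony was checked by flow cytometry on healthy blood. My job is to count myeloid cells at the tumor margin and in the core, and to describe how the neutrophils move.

My movies show only cells that glow, so I first need to know how many stay dark. The blood check cannot tell me, because Lyz2-Cre labeling can be much lower inside tumors, even in Cre homozygotes. I should provisionally expect to miss four in five tumor neutrophils and half the monocytes, macrophages and CD11b+ dendritic cells. That expectation rests on one mammary model and reporter, and labs disagree, so I will check ours.

At the imaging endpoint, I will run tumor, blood and lung from the same mice through the cytometer. I will identify each population with antibodies, then score its EYFP-positive fraction against a Cre-negative tumor bearer. Lung neutrophils should label better, and almost uniformly positive alveolar macrophages would confirm that the genetics work.

If tumor labeling is low, I will take margin and core counts from antibody-stained sections. For motility, I will identify neutrophils with an independent marker, since the yellow ones may behave differently from the rest.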